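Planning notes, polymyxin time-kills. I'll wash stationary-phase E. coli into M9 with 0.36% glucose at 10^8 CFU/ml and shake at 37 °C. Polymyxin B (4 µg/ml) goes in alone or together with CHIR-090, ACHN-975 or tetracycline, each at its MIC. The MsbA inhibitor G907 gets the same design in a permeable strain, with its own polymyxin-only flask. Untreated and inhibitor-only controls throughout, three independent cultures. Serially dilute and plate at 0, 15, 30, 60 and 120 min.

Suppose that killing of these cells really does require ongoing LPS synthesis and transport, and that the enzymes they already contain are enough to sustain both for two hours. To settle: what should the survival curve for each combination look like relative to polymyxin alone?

Let's separate stopping an enzyme from stopping its manufacture. CHIR-090 and ACHN-975 inhibit existing LpxC, and G907 inhibits existing MsbA, so all three cut LPS supply. Tetracycline blocks new protein, which we have assumed is unnecessary for two hours.

Could the inhibitors protect simply by reducing polymyxin binding? They would have to remove or remodel much of the surface LPS before polymyxin binds. But binding takes seconds to minutes, the drugs arrive together, and cells leaving stationary phase barely dilute their existing LPS. That explanation is unlikely.

We should also ask whether inhibition is fast and strong enough. An MIC need not stop all flux, and precursors already made can still travel outward. That allows some early killing, but these small pools turn over within minutes, so it should limit protection without abolishing it.

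We therefore expect both LpxC inhibitor combinations to give shallower curves and more survivors than polymyxin alone, though probably not complete rescue. G907 should likewise lie above the polymyxin-only curve of its own permeable strain. Tetracycline plus polymyxin should roughly track polymyxin alone, while untreated and inhibitor-only counts should change comparatively little.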